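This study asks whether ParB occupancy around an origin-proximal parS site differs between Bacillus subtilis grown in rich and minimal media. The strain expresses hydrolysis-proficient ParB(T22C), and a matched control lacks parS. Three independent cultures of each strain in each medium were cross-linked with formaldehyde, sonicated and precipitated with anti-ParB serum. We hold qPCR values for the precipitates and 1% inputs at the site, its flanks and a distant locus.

Normalize every precipitate to its own input at the same locus, because growth medium changes the copy number of origin-proximal DNA. For primers with near-perfect efficiency, percent recovery is 100 × 2^(input Ct − 6.64 − precipitate Ct), where 6.64 corrects for the 1% input.

T22C would be a concern if we were inferring loading from BMOE dimers, since chromosome-associated ParB often appears to have an open gate. These samples were fixed with formaldehyde, and the readout is DNA recovered with ParB. That does not require the gate cysteines to meet, so we will proceed with standard ChIP analysis.

We will average technical replicates, calculate recovery for each culture and subtract the mean recovery of the control lacking parS at the same locus and in the same medium. The distant locus will reveal any shift in nonspecific recovery. We will report differences between media with confidence intervals, treating cultures as the replicates. The site and flanks will be plotted together to show changes in spreading, and all values will be described as relative occupancy.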